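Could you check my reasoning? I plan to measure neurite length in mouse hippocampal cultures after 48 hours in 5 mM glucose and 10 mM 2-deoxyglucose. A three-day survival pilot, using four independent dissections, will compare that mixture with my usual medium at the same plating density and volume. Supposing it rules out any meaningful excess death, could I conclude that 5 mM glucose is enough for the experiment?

Most people would worry about one unusually hardy batch, but four dissections address that.

You are also approving a reduced supply on the strength of a negative test. That misleads when the test spares cells a burden they will later carry, leaving their needs understated. Glucose that sustains neurons alone can fail them once 2-deoxyglucose is added, and at 1:2, death rises as both sugars are lowered from 10/20 mM.

For that error to arise, however, the inhibitor must be missing from the pilot, or the concentrations must change afterwards. Your pilot contains the actual mixture and outlasts the experiment. So yes, that result would show that 5 mM is enough for survival in your conditions. If the pilot does rule out excess death, go ahead with 5/10 mM for 48 hours.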